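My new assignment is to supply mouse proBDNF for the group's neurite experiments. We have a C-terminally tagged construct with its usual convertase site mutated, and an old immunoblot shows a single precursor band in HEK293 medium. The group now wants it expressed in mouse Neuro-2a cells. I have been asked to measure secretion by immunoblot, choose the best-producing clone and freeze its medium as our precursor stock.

The host has changed since this construct was checked. Different proteases may cut elsewhere, much as mutant GDF15 still yields mature-sized protein in Caco-2. That doesn't establish escape for BDNF, so I'll test it. I'll scan the entire precursor for two arginines with two residues between them and predict the tagged fragments. Then I'll blot reduced medium from vector, wild-type and mutant Neuro-2a beside HEK293, comparing mature signal over mature plus precursor within each host. Only medium with negligible mature protein gets labeled proBDNF. Otherwise, I'll switch cells or redesign the construct.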